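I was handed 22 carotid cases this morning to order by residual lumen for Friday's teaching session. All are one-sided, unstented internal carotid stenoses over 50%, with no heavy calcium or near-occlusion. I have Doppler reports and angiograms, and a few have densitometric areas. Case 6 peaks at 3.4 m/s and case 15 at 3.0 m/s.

These readings come from blood accelerating through a narrowing, but from about 7 mm, longer narrowings also read faster at equal area. Sorting by speed would exaggerate their tightness.

I'll measure each total length L in mm and estimate area as 0.31 × L/(peak-systolic velocity − 2.02), for speeds well above 2.02 m/s. If case 6 were 26 mm long and case 15 were 11 mm, they would have roughly 6 and 3.5 mm², reversing their order.

Reports of this effect conflict, so I'll compare both rankings with our densitometric areas.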